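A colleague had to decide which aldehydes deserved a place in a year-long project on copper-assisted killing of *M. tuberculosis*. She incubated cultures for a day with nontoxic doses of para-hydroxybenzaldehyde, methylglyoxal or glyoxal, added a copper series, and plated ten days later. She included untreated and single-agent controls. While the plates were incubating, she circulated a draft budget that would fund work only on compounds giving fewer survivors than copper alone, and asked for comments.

Her experiment can justify keeping a compound, but it cannot yet justify dropping one. Every aldehyde was given in advance, and that choice can determine whether it helps or hinders copper. Pretreatment favors para-hydroxybenzaldehyde. Methylglyoxal is likely to look protective on these plates, even though it increases killing when added together with copper. Her rule could therefore remove a real sensitizer from the project, and more replicates of the same design would only reinforce the mistake.

Before settling the budget, she should run 24-hour pretreatment and simultaneous addition in parallel for all three compounds, with controls matched for time in medium. Simultaneous addition alone could lose para-hydroxybenzaldehyde instead. For each schedule and copper dose, she should subtract log10(copper only / untreated) from log10(combination / aldehyde only). A reproducibly negative value under either schedule keeps the compound eligible, and the follow-up work should use that schedule.

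Protection is only thinly documented, and neither of the other aldehydes predicts glyoxal's behavior. Her own paired assays must settle those points, and their conclusions will apply only in culture.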